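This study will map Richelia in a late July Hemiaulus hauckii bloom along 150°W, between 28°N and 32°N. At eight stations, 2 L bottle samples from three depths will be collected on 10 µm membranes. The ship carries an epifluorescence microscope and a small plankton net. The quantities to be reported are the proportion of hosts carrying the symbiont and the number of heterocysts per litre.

Filters will supply H. hauckii abundance only, because its Richelia can fluoresce red and be invisible on membranes even when nearly every host is occupied. At each station, we will count live, gently netted cells from many chains on glass, then crush them slightly to disperse their contents. Using optics that pass red emission, we will score any trichome with a terminal heterocyst as positive, whether red or orange. Heterocysts per litre will equal hosts per litre × fraction positive × mean heterocysts per positive host, assuming the tow ratios hold across depths.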